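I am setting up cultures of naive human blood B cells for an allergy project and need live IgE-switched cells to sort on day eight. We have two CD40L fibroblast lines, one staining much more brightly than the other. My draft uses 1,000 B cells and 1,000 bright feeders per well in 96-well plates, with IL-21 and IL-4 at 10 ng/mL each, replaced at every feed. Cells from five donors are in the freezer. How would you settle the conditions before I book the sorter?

Switch to the dim feeders, plate more of them, and cut the IL-4. You need IL-4 for IgE, but with IL-21 it can cost viability and yield even at 1 ng/mL. High CD40L increases that cost, so your draft may leave little to sort.

Start with 4,000 dim feeders per well, as using only 1,000 could lose you half the harvest or more. Keep IL-21 at 10 ng/mL. Give IL-4 at seeding only, titrating upward from 0.1 ng/mL, and replenish just IL-21.

Adjusting one factor at a time can mislead, because the best feeder depends on whether IL-4 is present. Tune them together as follows.

1. Cross zero or 1 ng/mL IL-4, dim or bright feeders, and 1,000 or 4,000 feeders per well. Replicate all eight conditions in randomised positions for three donors. The zero wells reveal what IL-4 costs.
2. On day eight, measure absolute live B cells, viability and IgE-switched cells.
3. Code each factor as −1 for its lower level and +1 for its higher level. Fit each response with main effects and interactions, dropping unsupported terms. For IL-4 (A) and expression (B), use y = b0 + b1·A + b2·B + b12·A·B. Changing from dim to bright shifts y by 2(b2 + b12·A), and a negative b12 indicates antagonism.
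4. Plot every well, coloured by factor level, and compare the lines separately with and without IL-4.
5. Refine IL-4, IL-21 and feeder number, if influential, using a three-level Box–Behnken design with squared terms. Confirm the recipe in your remaining two donors before estimating sort numbers.

This ranking has a narrow evidence base, and bright and dim are relative, so let your own counts decide. If you postpone harvest to days 11–14, compare again, because IgE secretion on bright feeders can catch up or pull ahead.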